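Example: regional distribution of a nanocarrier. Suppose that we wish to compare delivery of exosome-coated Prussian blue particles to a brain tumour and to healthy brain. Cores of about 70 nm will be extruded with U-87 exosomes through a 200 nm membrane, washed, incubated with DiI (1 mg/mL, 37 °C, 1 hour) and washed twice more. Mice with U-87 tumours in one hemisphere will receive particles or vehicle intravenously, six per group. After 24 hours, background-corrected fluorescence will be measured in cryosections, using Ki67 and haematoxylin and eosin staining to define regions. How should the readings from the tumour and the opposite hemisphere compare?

Access from the blood largely determines the outcome. U-87 tumours grow as compact masses with leaky vessels, through which particles of roughly 100 to 200 nm can pass and be retained. The exosome coat may also encourage uptake by tumour cells. In the opposite hemisphere, the intact blood–brain barrier excludes most such material, and by 24 hours little should remain in the circulation.

DiI marks the coat, so we might ask whether some of the signal arrives without a core. The washes remove most unbound dye, and DiI stays strongly associated with lipid, although some may travel on shed membrane or lipoproteins. To mislead us about which region receives more particles, the label would have to enter the tumour while the cores favoured neither side. Both face the same vascular barriers, so detachment could alter the exact ratio but is very unlikely to change the ranking.

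Fluorescence should therefore be clearly higher in the Ki67-rich, densely cellular tumour, while the opposite hemisphere should read close to the vehicle controls.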